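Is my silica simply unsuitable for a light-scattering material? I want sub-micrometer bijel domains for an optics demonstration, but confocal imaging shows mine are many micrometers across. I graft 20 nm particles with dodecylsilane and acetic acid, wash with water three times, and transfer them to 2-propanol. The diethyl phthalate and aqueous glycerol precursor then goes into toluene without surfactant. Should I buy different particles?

Rejecting the silica now could blame it for leftover acid. After three washes it is still around pH 3, which limits its ionization even once it is in propanol.

Take freshly washed particles, still in water, and add 0.1 M NaOH until they measure pH 7–8. Then spin them into 2-propanol twice and recast. Expect roughly tenfold smaller domains with almost the same contact angle, odd as that seems when charge should discourage adsorption. The best pH may vary between silicas, so try both 7 and 8 and inspect the fiber cores.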